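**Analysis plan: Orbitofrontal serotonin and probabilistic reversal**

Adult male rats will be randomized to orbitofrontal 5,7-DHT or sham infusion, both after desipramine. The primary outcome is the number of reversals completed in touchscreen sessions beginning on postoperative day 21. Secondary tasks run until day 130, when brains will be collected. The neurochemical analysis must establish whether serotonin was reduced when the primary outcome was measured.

Verification will use additional, identically operated lesion and sham groups killed on day 21, when we anticipate roughly 80% depletion. Group size will be 16 × (SD/difference)² + 1, for 80% power at two-sided alpha 0.05. An assumed SD of 40 percentage points gives five each, before attrition.

Because orbitofrontal serotonin can recover fully within about three months, we expect day-130 concentrations near sham. These will describe recovery and will never justify exclusion. Recovery timing is poorly mapped, so claiming depletion during secondary tasks will require a further collection.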